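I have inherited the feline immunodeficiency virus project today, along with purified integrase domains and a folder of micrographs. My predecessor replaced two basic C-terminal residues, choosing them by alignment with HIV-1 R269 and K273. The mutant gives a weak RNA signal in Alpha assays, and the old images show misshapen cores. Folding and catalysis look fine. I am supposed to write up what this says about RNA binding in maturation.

I first need to ask what else touches those residues. In HIV-1 they also bind INI1/SMARCB1, and R269A/K273A weakens both interactions about equally. Good folding and catalysis would never reveal that. I cannot assume the feline virus behaves identically, so I will check whether its wild-type domain binds feline INI1. If so, I will measure both partners side by side below saturation, subtract background and normalise to wild type. Preserved INI1 binding would support RNA selectivity. If both signals drop, I can write only that this surface matters for maturation.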